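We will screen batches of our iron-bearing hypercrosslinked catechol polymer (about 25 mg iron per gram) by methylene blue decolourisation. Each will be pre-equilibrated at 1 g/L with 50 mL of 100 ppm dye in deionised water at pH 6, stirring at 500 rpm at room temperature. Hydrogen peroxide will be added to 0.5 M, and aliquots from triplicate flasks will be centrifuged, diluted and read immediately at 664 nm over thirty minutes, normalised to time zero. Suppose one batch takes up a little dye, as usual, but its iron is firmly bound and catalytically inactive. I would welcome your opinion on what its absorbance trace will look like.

The trace should be essentially flat, staying near 1.0 and probably losing no more than a few percent over thirty minutes.

The small amount of adsorption happens during pre-equilibration, so normalising to time zero removes it. Firmly bound, inactive iron supplies neither surface nor dissolved Fenton chemistry. Direct bleaching by 0.5 M peroxide might seem possible given the large excess, but unactivated peroxide attacks methylene blue very slowly at pH 6 and room temperature. Room light also causes negligible fading of such concentrated dye in half an hour. Take time zero just after mixing in the peroxide, so that its volume is accounted for, and this batch will correctly read as inactive.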